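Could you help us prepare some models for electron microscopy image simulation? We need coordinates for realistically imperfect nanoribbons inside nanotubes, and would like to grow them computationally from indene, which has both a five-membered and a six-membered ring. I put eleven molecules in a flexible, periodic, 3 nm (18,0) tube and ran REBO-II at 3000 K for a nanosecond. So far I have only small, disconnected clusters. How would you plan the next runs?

Clusters like yours arise when hydrogen stays attached throughout the anneal, occupying the sites where carbons would join. Loosening it permits growth, but losing too much leaves bare edges that curl shut. You would then be simulating images of cages or inner tubes.

1. Set the exponent β of the C–H attraction, B·exp(−βr), to 1.54 Å⁻¹ in place of 1.4344. The resulting bond, about 3.8 eV, suits both ring sizes. Let freed hydrogen remain available to the edges.

2. Keep your temperature and duration, since more heat threatens the wall. Cover 1.50–1.57 in increments of 0.01, minimizing each product. Only one or two values may work.

3. Before generating images, shortlist hexagon-rich structures whose guest atoms average about 0.6–0.8 Å from a fitted plane. Confirm by eye that they are open, and check for around 0.3 bound hydrogens per guest carbon.

4. Nudge β upward for leftover hydrogen-rich clusters and downward for bare shells.

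5. Repack and repeat, because reproducibility across packings has not been established.

Present these as candidate geometries, without claiming that the trajectories show how indene really reacts.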